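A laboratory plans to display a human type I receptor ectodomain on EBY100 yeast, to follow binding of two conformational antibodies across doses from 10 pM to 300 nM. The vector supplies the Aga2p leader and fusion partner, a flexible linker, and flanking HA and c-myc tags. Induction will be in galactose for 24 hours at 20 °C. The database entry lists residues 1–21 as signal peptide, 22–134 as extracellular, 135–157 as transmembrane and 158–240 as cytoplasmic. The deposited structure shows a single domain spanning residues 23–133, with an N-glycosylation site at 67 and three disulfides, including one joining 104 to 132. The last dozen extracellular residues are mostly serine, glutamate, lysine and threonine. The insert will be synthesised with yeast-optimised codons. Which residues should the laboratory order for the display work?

The annotated ectodomain is 22–134, so I need to see whether anything argues for a different boundary. The vector supplies the leader, which makes 1–21 unnecessary, and Aga2p anchors the protein, so the transmembrane and cytoplasmic residues would only hinder secretion.

The last dozen residues, 123–134, look like a disordered stalk, and I could be tempted to trim them to avoid yeast O-mannosylation. But that would rest on composition alone, and the structure contradicts it. The domain runs to 133, and Cys132 pairs with Cys104. Stopping at 122 would remove part of the fold and leave a free cysteine. Such a construct might still stain well for HA and c-myc while having lost its conformational epitopes, so the tail stays.

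Is 134 then too close to Cys132? It includes the whole structured domain, and the vector's linker and tags provide spacing. Extending further would only add membrane residues. At the other end, residue 22 is the predicted mature terminus and costs nothing to keep.

Yeast could put a bulky glycan on Asn67, but nothing places either epitope there, and removing the site could itself impair folding. I would leave it. Three disulfides are well within what yeast secretion normally handles, particularly at 20 °C, and binding by the two conformational antibodies will itself test the fold.

What could still give convincing but wrong curves is taking free antibody to equal added antibody. At 10 pM, 100 µL holds about 6 × 10⁸ molecules, whereas an assumed 10⁵ cells at a typical 5 × 10⁴ copies each offer 5 × 10⁹ sites. Depletion is therefore a risk if binding is tight, and repeating a low dose in ten times the volume with the same cell number would reveal it.

I am confident of the boundaries. I would order residues 22–134, with the native amino acid sequence, in frame with the tags and without a stop codon.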